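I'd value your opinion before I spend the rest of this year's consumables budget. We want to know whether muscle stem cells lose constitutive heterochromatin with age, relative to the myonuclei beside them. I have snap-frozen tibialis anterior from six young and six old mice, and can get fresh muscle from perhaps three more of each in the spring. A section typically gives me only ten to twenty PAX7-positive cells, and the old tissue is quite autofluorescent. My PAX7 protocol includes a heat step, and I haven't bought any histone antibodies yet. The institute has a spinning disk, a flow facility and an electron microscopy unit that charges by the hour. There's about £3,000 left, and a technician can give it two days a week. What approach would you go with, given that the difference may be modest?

I'd use immunofluorescence on your frozen muscles and the spinning disk, with neighbouring myonuclei as internal controls. Flow loses that pairing, and electron microscopy would cost too much for such rare cells.

Budget about £1,500 for H3K9me3, H4K20me3 and laminin antibodies, secondaries and TrueBlack. Pilot 10 µm sections, postfixed in 4% PFA for ten minutes, with your heat step. Put the histone mark in far red, and use mouse-on-mouse blocking if your PAX7 is mouse.

Collect z-stacks of 50 to 100 stem cells per mouse across five or six spaced sections, blinded, with both ages in every run. Measure background-subtracted intensity and chromocentre volume, analysing one ratio per mouse. Check the myonuclei separately, since they may change too.

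Six per group could miss a small effect, so keep the remainder for imaging and confirmation on isolated fibres in spring.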